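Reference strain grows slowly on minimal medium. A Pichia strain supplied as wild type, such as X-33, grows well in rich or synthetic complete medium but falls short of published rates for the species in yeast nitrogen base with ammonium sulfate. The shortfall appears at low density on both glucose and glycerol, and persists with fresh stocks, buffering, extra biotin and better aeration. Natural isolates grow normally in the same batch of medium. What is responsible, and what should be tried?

The likeliest cause in X-33 is a partial histidine requirement. It is sold as wild type, but derives from the histidine auxotroph GS115 and has glycine instead of the conserved cysteine at position 557 of His4. It therefore grows without histidine, but slowly. Normal growth of natural isolates clears the medium, while slow growth on two carbon sources with rescue in complete medium fits such a leaky biosynthetic defect. X-33 also inherits over 70 other mutations from GS115, so histidine may not close the whole gap.

I would try the following, in order:

1. Test 0, 40 and 80 mg/L L-histidine, alongside the unmutagenized ancestor, NRRL Y-11430 (CBS7435). Start washed, minimal-grown cells at OD 0.05 in buffered YNB at 30 °C and measure exponential rates in triplicate. X-33 should speed up while the ancestor changes little. The dose is sufficient when doubling it no longer raises the rate.

2. If a gap remains, compare an independently sourced X-33. If both stocks are slow, the lineage is responsible. If only yours is, replace it, as it is probably a variant or mislabeled.

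3. Next, replace ammonium sulfate with about 10 mM glutamine or glutamate, using YNB without ammonium sulfate or amino acids and keeping the added histidine. If the gap closes, ammonium uptake or assimilation is the leading suspect. Otherwise, test the other components of the complete mix in pools. Rescue by one compound identifies both the pathway to investigate and the supplement to use.

If the work requires a wild-type rate or ammonium as the sole nitrogen source, the practical fix is to move to Y-11430 or another unmutagenized strain. If existing clones tie you to X-33, accept the slower rate or add histidine to both preculture and main culture, allowing roughly 15 mg per gram of expected dry biomass, and compare them with their own parent. Amino acids also supply carbon, so account for them in yields. Sequencing and complementation are worthwhile only if the mechanism itself matters to you.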